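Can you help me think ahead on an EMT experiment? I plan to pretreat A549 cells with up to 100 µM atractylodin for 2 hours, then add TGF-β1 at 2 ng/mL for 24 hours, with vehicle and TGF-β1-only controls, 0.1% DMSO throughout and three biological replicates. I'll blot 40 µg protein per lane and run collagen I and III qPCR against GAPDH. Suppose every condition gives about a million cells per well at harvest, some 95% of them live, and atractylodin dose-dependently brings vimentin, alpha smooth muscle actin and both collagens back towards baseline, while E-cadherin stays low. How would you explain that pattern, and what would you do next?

The matching cell counts and viability are what I would look at first. At 100 µM, a compound could lower mesenchymal markers simply by killing cells or arresting growth, but about a million cells at 95% viability in every condition makes that an unlikely explanation, and DMSO is matched throughout.

I would read this as partial inhibition of EMT, with atractylodin suppressing the mesenchymal and fibrotic response while E-cadherin remains repressed. These outputs are separable. Snail and Slug are induced quickly and repress E-cadherin, and residual TGF-β signalling may sustain that while being too weak to drive collagens and vimentin. Alternatively, the compound may act on a branch that mainly serves those genes.

Next, blot phospho-Smad2/3 and total Smads about 30 to 60 minutes after TGF-β1, and measure SNAI1, SNAI2, ZEB1 and CDH1 mRNA at roughly 6 and 24 hours, with SB431542 as a benchmark for full blockade. Reduced Smad phosphorylation with persistent Snail would support incomplete pathway inhibition. E-cadherin staining at 48 to 72 hours will show whether junctions recover later.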